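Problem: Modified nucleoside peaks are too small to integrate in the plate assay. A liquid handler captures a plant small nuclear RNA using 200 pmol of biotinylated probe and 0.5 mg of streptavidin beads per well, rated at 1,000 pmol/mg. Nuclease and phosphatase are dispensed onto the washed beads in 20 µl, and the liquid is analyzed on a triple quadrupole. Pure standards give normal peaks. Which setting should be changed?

Cut the beads to just cover the probe, then load more RNA if peaks remain weak. Start at 1.25 × probe amount ÷ rated capacity, here 0.25 mg per well. Adding beads seems natural, but once the probe is covered they capture little more, and in a small digest they can reduce the product recovered. A doubled pellet can cost over half the signal. Evidence for this is narrow, so test 0.125, 0.25 and 0.5 mg in triplicate on one extract, and program the smallest mass that gives nearly full signal.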